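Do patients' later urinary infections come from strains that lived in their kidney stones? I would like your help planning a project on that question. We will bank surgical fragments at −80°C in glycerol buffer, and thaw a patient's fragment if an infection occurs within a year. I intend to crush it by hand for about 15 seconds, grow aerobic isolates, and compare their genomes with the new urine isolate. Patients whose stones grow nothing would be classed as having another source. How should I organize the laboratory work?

Replace the hand crushing with one 15-second cycle of bead beating, using a metal-bead tube and 1 mL of sterile 30% glycerol in phosphate-buffered saline. Your genome comparison needs an isolate, and a quick grind yields none from about one in four thawed stones that are positive after beating. Some of those stones are heavily colonized. Your plan would assign all such patients to another source without ever examining their stone strains.

After beating, you can chill the tube on ice for 10 minutes, spin it briefly, and plate 10 µL of supernatant each on 5% blood agar and MacConkey agar. Allow 48–72 hours at 37°C in 5% carbon dioxide. Run buffer alone through the same steps, and track down any contamination before sequencing.

Identify and save every colony type, however sparse. Even beating can miss a species in a mixed stone, so failure to find a match does not exclude the stone as the source.

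Sequence the isolates from beaten fragments, and label the remaining patients "no stone match recovered."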